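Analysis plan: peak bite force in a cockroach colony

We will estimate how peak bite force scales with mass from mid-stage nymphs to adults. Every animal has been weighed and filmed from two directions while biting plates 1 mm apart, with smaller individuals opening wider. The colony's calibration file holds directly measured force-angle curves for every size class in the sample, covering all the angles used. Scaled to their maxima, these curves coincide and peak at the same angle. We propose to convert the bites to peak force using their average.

Regressing the raw readings on mass would confuse strength with the way each animal met the plates. Contact position, bite direction and opening angle can all vary with size, so they must be accounted for before the slope describes peak force.

A single averaged curve is unsafe when the best angle changes with body size, because it misjudges how far each class is from its peak and can even reverse the correction. Here the calibration covers every class, and the curves agree in both position and shape. We will therefore use the average as proposed, with no separate fitting of optima.

1. We will locate the joint axis, contact point and opening angle θ from the two views of each bite. Recordings in which the mandible slips or is hidden will be excluded.

2. We will divide force by the cosine of the angle between the bite direction and the sensing axis. We will then multiply by the ratio of contact out-lever to tip out-lever, each measured perpendicular to the joint axis, and adjust for any variation in sensor leverage.

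3. We will read f(θ), the fraction of peak force available at the observed angle, from the averaged curve. Estimated peak force is the standardised force divided by f(θ). Each animal will contribute its highest valid estimate.

4. We will fit log(peak force) = a + b × log(mass) and report b with its 95% confidence interval, alongside the value of two-thirds expected under geometric similarity.

5. We will also report the exponent before angle correction. The corrected value should equal that exponent minus the slope of log f against log mass, which provides a check on the arithmetic.

6. We will plot residuals against mass and opening angle, and review the footage for influential points. Conclusions will be restricted to the sampled sizes and will assume that the animals bit with full effort.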